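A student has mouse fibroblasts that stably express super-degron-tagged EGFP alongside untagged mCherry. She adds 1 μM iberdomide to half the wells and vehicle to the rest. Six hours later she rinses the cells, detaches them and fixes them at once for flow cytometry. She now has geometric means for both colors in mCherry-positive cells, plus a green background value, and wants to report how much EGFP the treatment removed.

**When does this much iberdomide cause trouble?**

It causes trouble when living cells must recover. After 0.1–1 μM, EGFP rises 3 h after washout but falls again by 6 h, despite rewashing. About 10 nM depletes nearly as fast and permits lasting recovery to roughly 70%.

**Does that affect her measurement?**

No. Her cells were fixed as treatment ended, so there is no recovery period.

**What should she report?**

She should calculate (EGFP − background)/mCherry, divide by the vehicle value, and subtract the result from one. That is the fraction removed.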